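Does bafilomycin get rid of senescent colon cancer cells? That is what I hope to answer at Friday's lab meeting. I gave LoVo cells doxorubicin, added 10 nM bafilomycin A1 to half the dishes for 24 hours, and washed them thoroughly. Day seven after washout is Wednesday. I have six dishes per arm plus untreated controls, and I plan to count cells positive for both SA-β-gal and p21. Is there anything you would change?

That double-positive count could announce clearance while the cells are still there. Despite thorough washing, bafilomycin can nearly erase lysosomal SA-β-gal staining through day seven, and requiring p21 as well cannot recover the missed cells. Start 24-hour EdU labeling on Tuesday, and define senescence as enlargement with p21 and no EdU. In parallel dishes, quantify DNA content above 4C using propidium iodide. Convert both fractions to cells per dish. These scores need validating in your line, so record SA-β-gal separately and look for agreement in the arm without bafilomycin.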